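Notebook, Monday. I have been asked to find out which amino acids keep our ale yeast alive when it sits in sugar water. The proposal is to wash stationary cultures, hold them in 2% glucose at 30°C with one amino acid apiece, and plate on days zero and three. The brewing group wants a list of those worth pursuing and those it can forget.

The list of rejects is what bothers me. In stationary BY4741 at 37°C, 110 mM proline gives around three logs of rescue in 10 mM glucose and looks useless in 2%, while the controls die about equally. I suspect an ale strain at 30°C could fool me in the same way, and extra tubes are cheap.

My first try at finding a low dose will be to hold unsupplemented cells in 0, 2, 4, 6, 8, 10 and 110 mM glucose and pick the point where killing levels off. I need countable colonies there, or the apparent plateau could just be my detection limit.

Then I'll test the amino acids at that dose and at 2%, starting with 110 mM proline and including sugar-free controls. Survival is day-three CFU over day-zero CFU, and each score is log10(supplemented survival / unsupplemented survival) at matching glucose. I'll compare scores with confidence intervals and check that the low-dose supernatants still contain glucose.

Nothing goes on the reject list on the strength of 2% alone.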